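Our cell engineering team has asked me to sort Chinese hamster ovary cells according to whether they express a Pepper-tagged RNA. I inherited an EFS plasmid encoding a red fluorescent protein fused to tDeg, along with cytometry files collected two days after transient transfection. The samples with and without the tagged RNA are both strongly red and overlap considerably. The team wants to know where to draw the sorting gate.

No gate will cleanly separate these populations. Cells lacking Pepper should destroy the reporter, so their brightness makes me suspect that EFS is outrunning degradation. I will try UbC and miniCMV, each with and without comparable amounts of tagged RNA, on day two. For each, I will calculate mean red fluorescence with RNA over that without, then choose the largest ratio that leaves negatives nearly dark and positives sortable. The preference for UbC comes from limited HEK293T experience and may not hold in hamster cells. I will draw the gate after this comparison.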